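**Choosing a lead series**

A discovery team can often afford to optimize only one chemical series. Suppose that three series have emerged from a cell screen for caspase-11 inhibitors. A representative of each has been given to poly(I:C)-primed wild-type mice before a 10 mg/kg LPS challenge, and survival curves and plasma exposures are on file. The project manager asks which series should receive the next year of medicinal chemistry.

Ranking these curves could commit that year to a TLR4 antagonist, because moderate challenges can require TLR4 despite priming. First find the lowest LPS dose that reliably takes primed *Tlr4*−/− mice to humane endpoints, observing beyond 48 hours, and verify that *Casp11*−/− mice still fare better. Begin near 25 mg/kg in PBS, a provisional value from a single colony. Keep the resulting dose even if three quarters of the caspase-11 knockouts succumb. Then rank the series by protection over vehicle in *Tlr4*−/− animals, and confirm the winner's target biochemically.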